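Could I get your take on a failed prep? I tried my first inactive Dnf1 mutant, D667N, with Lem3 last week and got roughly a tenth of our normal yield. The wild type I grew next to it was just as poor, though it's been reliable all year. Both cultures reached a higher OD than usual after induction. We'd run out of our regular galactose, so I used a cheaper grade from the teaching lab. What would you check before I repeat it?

I'd suspect the galactose first. The wild type failed too, so this prep tells you little about D667N. Cheaper grades can contain enough glucose to repress the GAL promoter, and the cells grow better on it while making less protein, which fits your higher OD. Get your usual grade, or one specified at 0.01% glucose or less, and filter sterilise the stock rather than autoclaving it.

Before another large prep, split a wild-type preculture into two 10 to 20 mL cultures and induce one with each galactose, normally at 2%, for your usual time. Blot equal OD units for the Dnf1 tag, alongside an old good sample if you have one. While you wait for the order, a glucose oxidase test strip on the teaching lab stock can reveal gross contamination, though a negative won't clear it.

If both induce poorly, look at glucose carried over from the preculture and check that the medium was made correctly. Let the glucose run out before induction, or pass the cells through 2% raffinose. Plasmid loss could also give faster growth with less protein, so compare colony counts on selective and rich plates, and use fresh transformants if they differ much.

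If both induce well, the loss was probably in the prep. Denser yeast cultures are harder to break, and a bigger pellet in your usual volumes can leave you short of detergent. Check breakage under the microscope, scale buffer to pellet weight and detergent to membrane protein, and blot the membranes, solubilised supernatant, flow-through and eluate. Any samples left from last week are worth running now, since little Dnf1 in the whole-cell sample would already point to induction.

Once the wild type is back, test D667N beside it at small scale, blotting for both Dnf1 and Lem3. Mutating the phosphorylated aspartate can sharply lower expression of a flippase and its partner, though Dnf1 may tolerate it. If only the mutant stays low, try the Glu to Gln change in the DGET dephosphorylation motif as your inactive control. Freeze a small cell sample before and after each induction, so you can confirm expression before committing to the purification.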